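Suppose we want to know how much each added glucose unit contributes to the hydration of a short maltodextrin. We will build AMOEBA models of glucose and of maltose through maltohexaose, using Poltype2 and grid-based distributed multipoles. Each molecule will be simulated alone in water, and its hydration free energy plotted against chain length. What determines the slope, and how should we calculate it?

A hydration free energy is the reversible work of moving a molecule from gas into water. For a sugar, much of it comes from hydroxyl electrostatics, which AMOEBA describes with charges, dipoles, quadrupoles and polarization.

Write each hydroxyl oxygen quadrupole as Q(s) = sQ(gas). Poltype2 ordinarily sets s = 0.7, weakening the attraction to water. For glucose, this sacrifices around 5–7 kcal/mol of favourable hydration, whereas s = 1 lands about 1 kcal/mol from the commonly quoted −25.5. Hence dilute glucose calls for s = 1, provided we accept that reference over an alternative near −18.

Every added residue brings three more hydroxyls, so the choice enters the slope as well as the intercept:

ΔG(n, s) = a(s) + n·b(s).

Subtracting neighbouring chain lengths removes a(s) but leaves b(s). Simply taking differences between default runs therefore cannot cancel the effect. In short 1→4 glucose chains, b(1) − b(0.7) is about −3 kcal/mol per residue. The procedure follows from this.

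1. Establish s in each file, and prepare versions at 0.7 and 1.0 that match in every other respect.
2. Calculate β-glucose first. Values near −20.5 and −26 kcal/mol support 1.0. Retain 0.7 if it gives about −25 already, or if 1.0 passes the reference by several kcal/mol.
3. Calculate every chain with both versions, and fit each series for n = 2 to 6.
4. Examine the conformations behind each slope. Full quadrupoles increase internal hydrogen bonding and narrow the conformational range, and neither version reproduces NMR estimates of α1→4 torsions.

These slopes describe isolated chains, and their accuracy for maltodextrins has yet to be established. Going above 0.5 mol/kg would require an experimental diffusion check, because full quadrupoles slow concentrated glucose even further below its real rate. For this dilute series, report the slope selected by step 2 as the prediction, with the other beside it to show its sensitivity.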